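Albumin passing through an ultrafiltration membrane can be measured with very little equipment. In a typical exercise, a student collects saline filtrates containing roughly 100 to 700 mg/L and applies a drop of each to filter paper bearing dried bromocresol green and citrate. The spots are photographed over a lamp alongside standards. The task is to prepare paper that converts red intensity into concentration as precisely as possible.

Solution chemistry suggests pH 4, below the dye's pKa, where the blank stays yellow. Paper generally responds better at pH 5, with a calibration two to three times steeper. The student should therefore dry 2.5 mM dye in 10 mM citrate at pH 5. Extra citrate is not a safe precaution, because it weakens and eventually curves the response; its concentration should be matched to the sample's buffering. These settings are not widely validated. They are confirmed by calibrating at pH 4, 5 and 6 together and selecting the greatest slope that stays linear over the required range.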